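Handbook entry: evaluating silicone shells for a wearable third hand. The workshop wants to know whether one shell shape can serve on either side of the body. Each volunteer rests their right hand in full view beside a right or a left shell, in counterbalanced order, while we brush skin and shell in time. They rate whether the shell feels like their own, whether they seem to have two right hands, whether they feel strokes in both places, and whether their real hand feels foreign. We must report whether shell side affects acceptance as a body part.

1. Keep the four ratings separate. A left shell can feel less like one's own while strokes are still felt in both places about as strongly. An overall average dilutes the ownership drop and can make the shells look interchangeable.
2. Name shell ownership as the primary outcome beforehand. Its wording is neutral, whereas volunteers might reject "two right hands" simply because they see a left one.
3. Subtract each volunteer's left-shell ownership rating from their right-shell rating. Compute t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom. Pairing removes individual tendencies to rate high or low.
4. Report touch as secondary, because high touch ratings with the left shell do not demonstrate acceptance.
5. Subtract each touch difference from the matching ownership difference and test against zero. Evidence for preserved touch is thin, so check that the two really diverge with our shells. Calling touch unchanged requires an equivalence test.
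6. Confirm that the real hand still feels owned, because the device should add a hand without displacing one.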